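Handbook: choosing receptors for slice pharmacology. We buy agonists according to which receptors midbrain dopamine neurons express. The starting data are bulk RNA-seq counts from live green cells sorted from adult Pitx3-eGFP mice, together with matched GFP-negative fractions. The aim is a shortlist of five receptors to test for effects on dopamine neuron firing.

Most people would rank receptors by enrichment in green cells, but the winners may belong to other neurons.

1. Compare Th and Slc6a3 (Dat) labelling in sorted cells and intact sections. Dat-low neurons, roughly half non-dopaminergic, can swell from a tenth of green cells to a majority during isolation. That estimate is tentative, so count your own.
2. Rebuild the profile from cells carrying both GFP and a Dat-Cre-driven red label, which largely excludes them, and recheck its composition.
3. Order agonists from that ranking, noting that it omits Dat-low dopamine subtypes.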